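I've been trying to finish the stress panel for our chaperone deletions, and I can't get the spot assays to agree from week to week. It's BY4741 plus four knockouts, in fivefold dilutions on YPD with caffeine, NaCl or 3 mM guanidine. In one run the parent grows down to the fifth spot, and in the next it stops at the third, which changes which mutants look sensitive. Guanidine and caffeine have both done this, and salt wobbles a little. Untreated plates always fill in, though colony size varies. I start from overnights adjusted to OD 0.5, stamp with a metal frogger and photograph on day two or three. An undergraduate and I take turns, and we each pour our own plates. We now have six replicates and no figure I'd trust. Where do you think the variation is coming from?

I'd look first at incubation, both temperature and time. Colony size varies even on your untreated plates, so drug dosing can't be the whole story. Day two versus day three can easily add two visible spots on a slow plate, and temperature can change sensitivity to guanidine and caffeine as well as growth rate. Guanidine at 3 mM barely affects BY4741 at 30°C but can strongly inhibit it at room temperature. Use one shelf at 30°C with a logging thermometer, prewarm the plates, keep stacks short, and allow no spells on the bench. Photograph everything at both 48 and 72 hours.

Next comes plate pouring. Differences in stocks, mixing and drying change the effective dose, and depth affects colony size. Share one stock of each drug, add it to agar at about 55°C, and pour a measured 25 mL per plate. Make all conditions from one batch of YPD and use them at the same age.

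Third is the inoculum. Overnights at the same OD can differ in how long they've been saturated, which changes lag and stress tolerance. Dilute to OD 0.15 and regrow for about two doublings before normalizing. Mix the wells just before stamping, keep their volumes equal, and let the frogger cool after flaming.

For the quickest clue, sort your six runs by photo day, person and incubation location. Then have each of you stamp the same dilution series on both people's plates and incubate them together, with duplicates at room temperature. Differences that follow the pourer implicate the plates, those that follow the stamper implicate technique, and the duplicates show how much temperature matters.

For the figure, run three fresh biological replicates with all five strains on every plate, at doses where the parent reliably reaches the fourth spot. Score each mutant against the parent on that plate, allowing for its untreated growth, and treat the earlier runs as pilots. If a difference is still only one spot, switch to liquid growth curves or colony counts, which resolve small effects better.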